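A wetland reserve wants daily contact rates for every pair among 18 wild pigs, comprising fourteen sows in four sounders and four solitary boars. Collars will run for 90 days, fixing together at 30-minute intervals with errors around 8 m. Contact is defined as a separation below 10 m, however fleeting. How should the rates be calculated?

Fleeting events call for estimates between observations, but these must resolve gaps barely wider than the error. When paths are estimated individually, each may slide off its recorded points, and nothing preserves the spacing of those that run side by side.

A boar's occasional visits stand mainly to be discovered, whereas sows sharing a sounder have abundant recorded contacts that could slip away. This is probably why interpolation can depress rates within groups, making sounders seem less cohesive.

Calculate the rates both ways, because losses can outweigh additions even if one close minute suffices for a window. Fit each pig's continuous-time model, predict on a shared one-minute grid, and collapse contacts to 30-minute windows. Check each pair against its raw rate, separating sounder-mates from other pairs, and repeat at 5 and 15 m. Use the predictions to identify rare links, and supply raw rates as well wherever sounder-mates lose observed contacts.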